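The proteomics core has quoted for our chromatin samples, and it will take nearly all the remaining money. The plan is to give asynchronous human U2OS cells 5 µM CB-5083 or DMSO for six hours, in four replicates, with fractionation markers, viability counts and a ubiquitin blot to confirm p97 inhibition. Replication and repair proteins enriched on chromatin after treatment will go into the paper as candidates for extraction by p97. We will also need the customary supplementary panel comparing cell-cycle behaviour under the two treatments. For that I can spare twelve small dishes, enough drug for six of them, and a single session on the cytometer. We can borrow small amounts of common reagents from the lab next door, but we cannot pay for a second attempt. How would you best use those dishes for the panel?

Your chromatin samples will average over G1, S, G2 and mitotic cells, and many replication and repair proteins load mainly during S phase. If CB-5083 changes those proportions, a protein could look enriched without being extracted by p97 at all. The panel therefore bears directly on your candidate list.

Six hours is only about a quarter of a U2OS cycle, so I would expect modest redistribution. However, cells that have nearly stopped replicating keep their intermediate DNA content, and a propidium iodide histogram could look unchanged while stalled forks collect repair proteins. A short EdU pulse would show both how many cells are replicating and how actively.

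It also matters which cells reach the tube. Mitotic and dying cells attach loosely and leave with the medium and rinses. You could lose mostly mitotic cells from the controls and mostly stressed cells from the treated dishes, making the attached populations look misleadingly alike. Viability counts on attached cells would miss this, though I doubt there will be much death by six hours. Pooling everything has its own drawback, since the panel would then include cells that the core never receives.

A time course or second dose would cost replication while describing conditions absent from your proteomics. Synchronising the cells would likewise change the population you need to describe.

What remains is when to give the label. The panel needs to show whether cells moved during those six hours, and a pulse at the end reports only what they are doing by then. A pulse beforehand marks a cohort whose DNA content should rise, so a stall would show even if every phase slowed together and the proportions never changed.

I would give all twelve dishes 10 µM EdU for 30 minutes, as four sets of three matched to the proteomics replicates. Fix one dish per set immediately. Wash the other two and add DMSO or 5 µM CB-5083 for six hours. Pool floating and attached cells, since losing mitotic cells would distort this measure of progress. Test the borrowed click reagents on a little of a starting sample, then stain everything together for EdU and DNA.

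Labelled control cells should have moved well towards 4N, with a few perhaps dividing. If the treated cohort stays near its starting position, enrichment on chromatin could reflect stalled replication as well as failed extraction, and you should describe the candidates accordingly.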